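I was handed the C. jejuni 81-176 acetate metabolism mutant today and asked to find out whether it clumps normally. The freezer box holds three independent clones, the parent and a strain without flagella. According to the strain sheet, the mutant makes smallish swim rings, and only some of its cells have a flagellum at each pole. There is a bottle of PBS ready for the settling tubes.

These cells retain some flagella, so PBS could make them look normal, as could plain Mueller-Hinton broth. I'll pilot both beside Mueller-Hinton with 0.002% Tween-20, which can expose a partial defect. That means 10 µL of 1% stock per 5 mL at OD600 1.0. I'll read the top 1 mL immediately and after 24 undisturbed hours at room temperature, then compare percentage drops. By 48 hours the mutant might have caught up. The recipe isn't widely validated, so even a negative result won't convince me that the flagella are fine.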